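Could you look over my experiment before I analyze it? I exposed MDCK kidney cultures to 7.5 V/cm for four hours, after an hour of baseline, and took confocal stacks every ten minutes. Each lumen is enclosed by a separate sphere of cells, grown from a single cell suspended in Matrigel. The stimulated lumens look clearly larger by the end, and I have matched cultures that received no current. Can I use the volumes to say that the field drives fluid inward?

Yes, you can. Volume gives a misleading direction when the lumen sits under a dome attached to a monolayer. The field makes that sheet migrate, probably damaging the rim, so migration has to be stalled before transport can be read. Your lumens are inside separate cysts in gel, with no surrounding sheet or attached rim. The ordinary analysis applies, and you need no migration inhibitor.

Segment each lumen through the series and divide its volume by its own baseline mean. Compare these curves between stimulated and sham cultures, treating independent cultures as your replicates. Growth beyond the sham indicates net fluid entry.

Inspect any abrupt drop for a rupture and report those cysts separately, although bursting is mainly a concern nearer 10 V/cm. A doubling or even tripling within hours is plausible, so do not discard large increases as segmentation errors without looking at the images.

If you want to test whether ion transport is responsible, repeat with ouabain, bumetanide or a CFTR inhibitor, each with its own sham, and look for reduced swelling. Your existing data are suitable for settling the direction.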